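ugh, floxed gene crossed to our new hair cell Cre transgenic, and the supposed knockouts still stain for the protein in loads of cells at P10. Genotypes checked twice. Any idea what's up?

My bet is mosaic or late Cre expression, which is common in new transgenics. Cross to Ai14 and co-stain for your protein at P10, adding an earlier age to check onset.

- If the stained cells lack tdTomato, Cre is patchy. Try another founder, or an established driver such as Atoh1-Cre. If you used the standard Myo7a promoter and the escapers are mostly middle and basal outer hair cells, change drivers, since it follows an isoform that fades toward the base in those cells.
- If they're red, the protein may be outlasting deletion, so stain again around P21. Ai14 also recombines more easily than many alleles, so check deletion by PCR on sorted hair cells. Using flox/null animals helps if it's inefficient.
- If deletion is complete and staining persists, suspect a truncated product or nonspecific antibody. Try one against the deleted region, ideally validated on null tissue.

Meanwhile, look at your existing slides: a mix of bright and blank hair cells favors mosaicism.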